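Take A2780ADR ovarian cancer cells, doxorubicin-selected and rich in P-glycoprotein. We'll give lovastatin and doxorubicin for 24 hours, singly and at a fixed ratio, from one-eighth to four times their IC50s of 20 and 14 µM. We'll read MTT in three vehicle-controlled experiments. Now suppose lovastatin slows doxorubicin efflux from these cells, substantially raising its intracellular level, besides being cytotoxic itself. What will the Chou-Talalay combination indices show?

We should see combination indices below 1, indicating synergy, over much of the informative dose range.

The method compares the doses that produce a given effect in combination with those needed singly. At each effect level, we divide the lovastatin dose in the mixture by the dose that gives that effect alone, do the same for doxorubicin, and add the two fractions. A sum of 1 means additivity, and a smaller sum means that the mixture needs less drug than the single-agent curves predict.

Our doxorubicin-only curve comes from cells that pump much of the drug out, which is a major reason its IC50 is as high as 14 µM. When lovastatin slows that efflux, each micromolar in the medium delivers more doxorubicin to the nucleus. Efflux inhibition acts quickly, so the extra exposure builds up well within our 24 hours.

We might wonder whether lovastatin's own toxicity could pass for synergy. However, its single-agent curve already enters the calculation, so killing that simply adds to doxorubicin's would leave the index near 1. The increased retention is an extra contribution that neither single-agent curve contains.

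As a rough illustration, suppose lovastatin makes doxorubicin three times as potent and their toxicities otherwise add. We would then reach 50% inhibition at about a quarter of each IC50, or 5 µM lovastatin plus 3.5 µM doxorubicin, giving an index of 0.25 + 0.25 = 0.5. The actual value will depend on how strongly efflux is slowed at each dose.

At the lowest doses, where pump inhibition is weaker, we may find indices closer to 1, and estimates near zero or complete inhibition will be less precise. We should therefore report the indices at 50%, 75% and 90% inhibition, where the data cover them, with their spread across the three experiments. We expect them to show synergy.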